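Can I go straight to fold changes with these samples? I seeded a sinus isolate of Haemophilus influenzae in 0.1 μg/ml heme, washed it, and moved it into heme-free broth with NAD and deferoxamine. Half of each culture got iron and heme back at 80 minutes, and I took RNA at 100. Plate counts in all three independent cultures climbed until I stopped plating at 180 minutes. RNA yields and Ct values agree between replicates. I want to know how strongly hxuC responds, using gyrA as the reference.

Best answer: Yes, do the ordinary calculation.

The time to hesitate is when counts reproducibly slip after the harvest, even modestly. A strain that tolerates low-heme seeding poorly can already give erratic RNA while its counts are at their highest, probably because its heme reserves run short before plating shows it. You would then repeat from a richer seed, starting around 2 μg/ml, before believing any of the samples.

Your cultures were still multiplying 80 minutes after you collected RNA, and your replicates agree. This isolate copes with 0.1 μg/ml in your broth, so it needs no extra heme.

For each sample, subtract the gyrA Ct from the hxuC Ct to get ΔCt. Within each culture, subtract the restored half's ΔCt from the depleted half's to get ΔΔCt. The fold change is 2^(−ΔΔCt), and a value above one means higher expression during depletion. Report all three values with their geometric mean. For hxuC, you should expect induction of severalfold or more.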